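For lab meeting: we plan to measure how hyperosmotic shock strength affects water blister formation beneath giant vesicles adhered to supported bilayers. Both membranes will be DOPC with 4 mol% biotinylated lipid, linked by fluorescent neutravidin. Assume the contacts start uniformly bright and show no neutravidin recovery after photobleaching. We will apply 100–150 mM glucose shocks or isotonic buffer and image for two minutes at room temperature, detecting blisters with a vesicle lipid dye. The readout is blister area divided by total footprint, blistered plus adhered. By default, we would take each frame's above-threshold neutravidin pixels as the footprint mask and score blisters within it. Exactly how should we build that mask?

Your denominator has to include blistered membrane, so the default works only if neutravidin stays bright wherever a blister opens. The uniform starting signal makes thresholding reliable before the shock. The lack of recovery after photobleaching also argues against linkers simply diffusing away during your two minutes.

However, photobleaching tests mobility in a resting contact. A blister separates the membranes far beyond the reach of a neutravidin bridge, so the bridges there must be pushed aside, unbind or pull their lipid anchors out. If they fail and leave neutravidin on the supported bilayer, the patch may stay bright. If they are swept to the rim, or lifted out of focus on the vesicle membrane, it goes dim. Crowded linkers anchored in fluid DOPC could show no recovery and still move under pressure, so your observation does not decide between these outcomes.

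Any blister that dims below threshold would be removed from both numerator and denominator. A contact that is 30% blistered could then score near zero. Stronger shocks could lose more area this way, flattening or even reversing the trend, and the isotonic control would not reveal the problem because it should have few blisters to lose. Freezing the pre-shock mask avoids the holes, but deflated vesicles can spread or retract, so it would introduce another error that depends on shock strength.

The risk of masking out the blisters themselves is enough to drop the default. In each frame, use the neutravidin threshold only to locate the outer boundary of the contact, then fill everything inside it, regardless of intensity. Segment blisters independently in the lipid channel and divide their projected area by that filled footprint. Because filling will miss blisters that notch the edge, overlay the outline on the lipid images and include those still bounded by a membrane contact, counting gaps open to the bath as edge detachment. This mask works whether or not neutravidin remains beneath the blisters.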